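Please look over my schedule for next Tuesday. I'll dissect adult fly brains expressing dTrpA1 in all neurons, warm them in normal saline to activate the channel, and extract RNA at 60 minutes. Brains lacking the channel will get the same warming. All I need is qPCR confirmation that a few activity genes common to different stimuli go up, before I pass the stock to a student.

Calling your harvest too early would confuse two stimuli. It is high KCl that leaves dissected adult brains with weak marker induction and mostly stress genes at an hour, and so calls for 90 minutes. You are firing neurons through dTrpA1, which raises several shared activity genes within 60 minutes even in dissected brains. Keep Tuesday's schedule. Pool 8–10 brains per sample, warm both genotypes together, and extract at 60 minutes. Normalize to your reference gene and report induction relative to the warmed brains without the channel.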